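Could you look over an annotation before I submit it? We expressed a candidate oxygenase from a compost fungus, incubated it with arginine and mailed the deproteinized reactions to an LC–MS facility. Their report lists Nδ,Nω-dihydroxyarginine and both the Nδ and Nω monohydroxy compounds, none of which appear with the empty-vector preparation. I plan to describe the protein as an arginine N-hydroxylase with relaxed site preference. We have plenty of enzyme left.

Hold back the claim about site preference, because the mixture may have changed in the mail. The doubly hydroxylated product can lose a hydroxyl unaided, potentially leaving an isomer your enzyme never makes. An empty-vector sample has none of that product to lose.

Run a new reaction at the facility, quench it, remove the protein and inject immediately with an internal standard. Then comes the essential part: leave that same vial at room temperature and measure it again several hours, one day and one week later. Distinguish the isomers with MS/MS fragments verified on standards. Whichever grows while dihydroxyarginine shrinks is being formed without your protein.

How quickly this happens is poorly established, so use your calibrated series to judge whether decay during incubation and handling could supply the amount in the first injection. Also check whether the suspect isomer appears only after the dihydroxy product, and offer each isomer to the enzyme. Keep "relaxed site preference" only if both isomers form beyond what decay explains.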